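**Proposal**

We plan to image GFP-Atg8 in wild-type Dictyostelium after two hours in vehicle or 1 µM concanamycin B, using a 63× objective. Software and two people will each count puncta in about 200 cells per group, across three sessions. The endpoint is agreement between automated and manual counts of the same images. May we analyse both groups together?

**Review**

This resembles an assay that sizes a process by inhibiting it, where side effects can be credited to the target. In flux measurements, two hours of concanamycin can shift counts independently of autophagy, probably by disturbing other processes. But that misleads only if the change is attributed to autophagy. Your endpoint is whether software and people see the same spots, whatever produced them.

Keep the treatment as planned, and analyse the groups together. Blind the human counters, plot each cell's software-minus-manual difference against the mean of those counts, and mark group and session so that any loss of agreement in crowded cells is visible.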